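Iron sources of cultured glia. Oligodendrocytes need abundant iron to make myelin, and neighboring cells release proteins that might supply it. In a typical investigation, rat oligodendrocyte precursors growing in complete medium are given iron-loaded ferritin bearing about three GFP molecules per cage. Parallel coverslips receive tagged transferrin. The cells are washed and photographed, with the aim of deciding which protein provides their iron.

Those three tags accompany perhaps 3,000 iron atoms, whereas a transferrin tag accompanies at most two. Equal iron delivery could therefore look hundreds to a thousand times dimmer, and GFP might also hinder binding. Test delivery by rescue instead. Deplete the cells of iron, leaving endocytosis intact, and add untagged loaded ferritin in transferrin-free medium. Measure whether transferrin receptor mRNA, which starvation raises, falls relative to medium alone. Ferritin is indirectly supported as a source if it outperforms empty cages and iron-matched doses of denatured ferritin and free iron.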